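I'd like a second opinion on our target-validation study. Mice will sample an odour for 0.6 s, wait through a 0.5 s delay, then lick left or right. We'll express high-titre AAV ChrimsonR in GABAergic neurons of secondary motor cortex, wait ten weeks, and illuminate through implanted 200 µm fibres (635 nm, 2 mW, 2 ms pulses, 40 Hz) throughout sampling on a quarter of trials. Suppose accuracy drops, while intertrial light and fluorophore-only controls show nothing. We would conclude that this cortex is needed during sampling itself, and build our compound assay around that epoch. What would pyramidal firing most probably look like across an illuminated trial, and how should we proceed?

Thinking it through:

Assigning an effect to one epoch requires the cortex to recover promptly when the light stops. That logic is most comfortable with fast opsins, moderate expression and a generous gap before the next thing the animal must do. You have only half a second between light offset and choice.

Heating should be small at 2 mW and an 8% duty cycle, and the fluorophore controls address both that and seeing the red light. The null intertrial result argues against a lasting general impairment, but says little about an aftereffect of a second or so, which could expire before the next trial.

So how quickly would this circuit recover? ChrimsonR closes more slowly than ChR2, and with pulses 25 ms apart its current will not fully decay between them. Ten weeks of high-titre expression could make even a small residual current enough to keep interneurons firing. Channel closure alone should add only tens of milliseconds, but intense interneuron activity can also recruit slow GABA-B inhibition, and silenced recurrent activity must rebuild. A rebound is possible, particularly with an abrupt offset, though with drive this strong I would bet on delayed recovery first.

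I therefore expect pyramidal firing to fall within milliseconds, remain low throughout sampling, and stay depressed for hundreds of milliseconds afterwards, possibly through the delay and into the lick. I am confident of the initial suppression and only moderately so of the tail. Either a tail or a rebound would let disrupted memory or motor preparation masquerade as a sampling requirement.

Hold off building the assay around sampling. First record pyramidal units in these mice at ten weeks with the exact train, and reduce the drive until firing recovers promptly. Then repeat the behaviour with a delay comfortably longer than the measured recovery. If accuracy still drops, the sampling interpretation becomes a reasonable basis for the assay.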